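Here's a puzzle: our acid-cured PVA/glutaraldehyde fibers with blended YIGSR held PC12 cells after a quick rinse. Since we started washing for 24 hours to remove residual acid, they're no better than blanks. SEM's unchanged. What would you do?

The long wash is probably extracting the YIGSR. Glutaraldehyde links PVA well in acid but couples poorly to protonated amines, so much of the peptide stays free. Losing it wouldn't change the SEM.

I'd put freshly cured mats straight into 1 M NaOH (corrosive) for 12 hours at room temperature, before any rinse, then wash until the pH matches fresh medium. This retains blended peptide in HCl vapor-cured PVA/poly(acrylic acid)/glutaraldehyde fibers. The mechanism is unknown and your formulation may behave differently, so check attachment against NaOH-treated blanks after shaking at 50 rpm for 10 minutes.

If that fails, or for mats already washed, attach the YIGSR covalently:

1. Keep the long wash, since residual acid and glutaraldehyde are toxic.
2. Dry the washed mats, activate with carbonyldiimidazole in anhydrous acetone (try 20 mg/mL for an hour), and rinse with dry solvent.
3. Couple peptide overnight at 0.1 to 0.5 mg/mL in bicarbonate buffer, pH 8.5. Avoid Tris, which competes for the activated sites.
4. Quench with ethanolamine and wash thoroughly, treating blanks identically.

The other possibility is that leftover aldehydes were holding cells on the briefly rinsed mats. To tell, compare peptide and blank mats after each wash, with and without a 0.1 M glycine quench (after any NaOH step), using live/dead staining at four hours. Peptide-dependent attachment that survives quenching but disappears with long washing points to leaching. Attachment abolished by glycine points to aldehydes. Save the washes for HPLC, since glutaraldehyde interferes with simple absorbance readings at 280 nm.

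Include a laminin-coated coverslip to check the cells, as PC12 adhesion varies with passage. If grafted YIGSR remains weak, try a version with a spacer, or couple laminin instead.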